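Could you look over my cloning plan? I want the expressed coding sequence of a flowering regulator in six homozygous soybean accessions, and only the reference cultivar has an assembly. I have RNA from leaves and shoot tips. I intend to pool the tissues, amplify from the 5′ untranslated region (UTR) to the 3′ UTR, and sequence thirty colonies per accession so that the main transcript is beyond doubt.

Clone counts reflect how readily transcripts amplify as well as how abundant they are. A homozygous plant may splice either of two duplicated first exons onto one gene body, and when their UTRs differ, the forward primer can decide which wins. Thirty colonies would only measure that preference more precisely.

Spend the effort on two non-overlapping forward primers for every accession, one beside the start codon and one farther upstream in the UTR. Check the reference for distant upstream exon copies while designing them. Pair each separately with your reverse primer, and keep leaves and tips apart, since copies may be expressed differently.

Clone all sizes and begin with twelve colonies per reaction. Score each reaction on its own, recording UTR and coding variants together and cross-checking singletons between primers.

Settle on one sequence only when both primers back it and nothing else recurs except splice variants. Otherwise, sequence the locus with its upstream DNA, identify each transcript's copy or allele, and report all confirmed forms. To identify the main transcript, use 5′ RACE from a shared exon, which needs no gene-specific forward primer.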